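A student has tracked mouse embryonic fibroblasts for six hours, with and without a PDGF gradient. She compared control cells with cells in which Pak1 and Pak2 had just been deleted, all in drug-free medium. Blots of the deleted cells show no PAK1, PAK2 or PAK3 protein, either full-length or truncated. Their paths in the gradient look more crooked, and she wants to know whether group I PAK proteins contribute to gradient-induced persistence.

Compare the two populations directly. Turning adds path without equal displacement, so displacement/path length measures persistence. Cells also persist unprompted, so subtract each population's no-gradient value. A smaller difference in deleted cells, across replicates, indicates that PAK proteins contribute, whether catalytically or otherwise.

Drug-inhibited or kinase-dead PAK would complicate this reasoning, because it may scaffold excess PI3K signalling. Reports are mixed, so with those reagents you would check phospho-AKT and cortactin rings, then co-inhibit PI3K. Her deleted cells contain no group I PAK to accumulate, so the ordinary comparison stands.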